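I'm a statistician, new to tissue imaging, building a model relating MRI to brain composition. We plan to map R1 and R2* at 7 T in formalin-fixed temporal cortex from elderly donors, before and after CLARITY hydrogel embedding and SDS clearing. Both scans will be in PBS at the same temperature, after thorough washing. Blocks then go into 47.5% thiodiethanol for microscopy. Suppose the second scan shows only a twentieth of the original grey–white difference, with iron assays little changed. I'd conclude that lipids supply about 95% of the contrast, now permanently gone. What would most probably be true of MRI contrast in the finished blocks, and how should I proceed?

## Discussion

Both scans use washed tissue in PBS at one temperature, so free fixative, residual SDS and temperature are unlikely explanations. Fixation limits extrapolation to living brain, but it precedes both measurements.

Is lipid the only thing that changes between them, though? Clearing also adds a polymer, removes some protein and usually leaves tissue swollen in PBS. The remaining protein and iron are therefore diluted in a watery gel, which should weaken their effect on relaxation. An unchanged iron assay doesn't establish unchanged concentration per hydrated volume, or the microscopic clustering that matters for R2*. Myelin lipids probably do account for much of the original contrast, but removing them also dismantles the compartments through which other components act. The contributions needn't add, so a 95% loss isn't a 95% share.

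Then there is the word permanently. The finished blocks sit in thiodiethanol, a condition neither scan examines. I'd expect that solvent to reverse some of the swelling, concentrating whatever remains. It is also more viscous than PBS, slowing molecular motion, and it brings its own protons, including exchangeable ones. Grey and white matter still differ in their protein scaffolds and probably their iron, so differences that barely affect relaxation in PBS could matter again without any lipid returning.

My expectation is that the finished blocks would regain appreciable grey to white contrast, though not necessarily at its original size or equally in R1 and R2*. I'm moderately confident of that recovery, and much surer that the 95% attribution is unsupported.

I'd add a third scan after full equilibration in thiodiethanol, at the same temperature and beside a tube of the solvent, whose multiple resonances can distort the R2* fit. I'd also measure grey and white matter volumes at every stage. In the model, I'd treat the loss as the effect of the whole clearing procedure in PBS, with medium and swelling represented explicitly.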